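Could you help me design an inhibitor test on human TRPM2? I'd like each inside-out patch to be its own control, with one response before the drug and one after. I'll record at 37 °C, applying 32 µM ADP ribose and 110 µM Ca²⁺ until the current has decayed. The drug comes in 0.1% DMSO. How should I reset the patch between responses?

Your design assumes that withdrawing a ligand returns the protein to its empty state. When one conformation binds very tightly, whatever the surroundings supply can keep it occupied, and the supposed baseline is already treated. Maltose-binding protein from mammalian cells can stay closed after extensive washing, probably around a host molecule, so adding maltose does nothing.

Your background supply would be the roughly 1 nM Ca²⁺ left in a standard 1 mM EGTA wash. Inactivated human TRPM2 appears to trap Ca²⁺ even at that level, and doesn't recover over minutes. The second response would be missing, and an inert drug could get the credit.

Partial recovery is possible at low picomolar Ca²⁺. Wash with 140 mM Na-gluconate, 10 mM PIPES and 10 mM of the stronger chelator CDTA, at pH 7.1. Omit Mg²⁺, which competes for CDTA, and ADP ribose, which stabilises inactivation. Find the wash time by sampling from ten seconds to several minutes with a few 1–2 s pulses. Because recovery is incomplete and recovered channels inactivate unusually fast, compare the second-to-first peak ratio with that in DMSO-only patches given identical timing.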